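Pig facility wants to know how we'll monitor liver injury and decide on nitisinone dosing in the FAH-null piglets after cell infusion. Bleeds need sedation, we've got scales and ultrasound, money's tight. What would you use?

I'd dose by weight gain, backed by occasional bloods, since weight alone can miss liver injury.

1. Check appetite, alertness and jaundice daily, and weigh three times weekly, using food rewards.
2. Give about 1 mg/kg nitisinone daily through recovery from infusion, then withdraw. Restart for a week's stalled growth, weight loss or poor appetite, and continue until growth recovers.
3. Bleed at baseline and roughly monthly, ideally ending a withdrawal, for AST, GGT, bilirubin, albumin, creatinine and prothrombin time. Bank samples for batched succinylacetone, tyrosine and AFP.
4. Scan under the same sedation for ascites, nodules and portal thrombosis.

Jaundice, lethargy, bleeding or ascites means restarting immediately and calling the vet, with humane endpoints agreed beforehand. Shorten withdrawals if bloods worsen, and lengthen them as growth and bloods hold steady.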